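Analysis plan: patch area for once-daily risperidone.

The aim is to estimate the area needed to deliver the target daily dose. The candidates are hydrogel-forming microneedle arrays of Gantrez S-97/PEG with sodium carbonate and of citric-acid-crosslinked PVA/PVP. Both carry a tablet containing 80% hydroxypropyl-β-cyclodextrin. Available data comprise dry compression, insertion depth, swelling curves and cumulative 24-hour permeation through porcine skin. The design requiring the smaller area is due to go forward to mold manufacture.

Establish that each hydrogel comes out whole after wear with this tablet before calculating any area. Reservoirs rich in this cyclodextrin can cause Gantrez/PEG to shed tips within a day, which neither dry mechanics nor permeation curves reveal. PVA/PVP is therefore the default, although the supporting evidence is thin and both materials will be checked.

Replicate arrays will spend 24 hours in skin under the real tablet or a matched one with glucose substituted for cyclodextrin. Arrays and unwiped sites will be inspected under magnification, and pore contents will be matched to shortened needles. Each replicate will be scored as 100 × needles missing tips / needles originally present.

Loss confined to cyclodextrin tablets will exclude that pairing, whatever its delivery. Loss that also occurs with glucose will prompt a review of curing, swelling and handling.

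For intact pairings only, the provisional area will be the target daily dose divided by the amount permeated per square centimeter in 24 hours. Swelling will not serve as a proxy for delivery.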